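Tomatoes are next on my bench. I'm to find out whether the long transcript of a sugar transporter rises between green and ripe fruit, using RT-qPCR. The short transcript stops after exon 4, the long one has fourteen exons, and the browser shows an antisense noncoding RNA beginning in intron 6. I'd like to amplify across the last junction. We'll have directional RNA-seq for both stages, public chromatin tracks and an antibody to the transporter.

That start in intron 6 deserves a look before I buy anything. In mouse heart, Trdn has a sense RNA that begins next to an internal antisense promoter and runs through the long isoform's remaining exons. One mouse locus doesn't tell me what tomato does, but I'll have the data to check. If fruit makes something similar, my last junction belongs to two RNAs, and a perfect melt peak would hide that.

So I'll pin down the promoter with accessible chromatin, H3K4me3 and H3K27ac, then display only the transporter's strand. Is there a new exon nearby that feeds into exon 7 or beyond, with nothing spliced into it? I need to ask that of both green and ripe fruit.

If so, I'll check for the long protein by western and try primers in exons 6 and 7. They should skip the internal RNA, but I'd trust them only after comparing material that makes long protein with material that has the internal RNA without it.

If coverage is good and no such exon appears, I'm keeping the last junction.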